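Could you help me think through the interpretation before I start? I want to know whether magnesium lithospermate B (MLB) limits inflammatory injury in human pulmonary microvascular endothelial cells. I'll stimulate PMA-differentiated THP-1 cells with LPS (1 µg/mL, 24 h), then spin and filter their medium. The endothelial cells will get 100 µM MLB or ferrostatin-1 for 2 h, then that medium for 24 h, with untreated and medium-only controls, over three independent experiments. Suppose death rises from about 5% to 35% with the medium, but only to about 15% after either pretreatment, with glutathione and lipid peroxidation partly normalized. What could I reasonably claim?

Picture what the endothelial cell experiences. It first spends two hours in 100 µM MLB, a substantial polyphenol dose that could be toxic. But toxicity would add deaths, so it would tend to understate protection. To fake a fall from 35% to 15%, it would have to detach many dying cells before counting, which seems unlikely after this exposure. Including floating cells and an MLB-only well covers that.

Next, the cell spends a day in medium that macrophages have already fed on. It meets their cytokines, fewer nutrients and probably much of the original LPS, which spinning and filtering won't remove. Endothelial cells respond to LPS directly, so this carryover matters if you credit macrophage secretions, although the insult is inflammatory either way. Medium from unstimulated THP-1 cells and LPS incubated without cells would help separate these contributions.

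By harvest, the cell may be showing the consequences of protection rather than its cause. Healthier cells retain glutathione, and MLB can scavenge radicals directly. Ferrostatin-1 rescue implicates lipid peroxidation in the death, but equal rescue doesn't establish a shared target.

You could reasonably claim that MLB pretreatment limits injury caused by conditioned medium from LPS-stimulated THP-1 macrophages, preventing about two thirds of the excess death and partly restoring redox balance. The pattern is consistent with reduced ferroptosis. State that the medium contains residual LPS and whether the drugs stayed on during the challenge. Claiming ferroptosis specifically would need further support, such as rescue by iron chelation.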